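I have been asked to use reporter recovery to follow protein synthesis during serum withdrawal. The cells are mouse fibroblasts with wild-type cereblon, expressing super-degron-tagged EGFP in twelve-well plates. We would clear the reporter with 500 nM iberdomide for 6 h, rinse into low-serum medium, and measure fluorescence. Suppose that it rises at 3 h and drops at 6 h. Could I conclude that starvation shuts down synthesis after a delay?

I would be reading the amount of a protein as a measure of its production, just after driving its destruction hard. That works only if the destruction stops when I withdraw the trigger. A trigger given in great excess may have effects that outlive the rinse, and any continuing loss then gets booked as a failure of production.

My trigger is iberdomide, at hundreds of times the half-maximal dose or more. I would underestimate synthesis and blame the serum for a curve that the pretreatment can produce alone. In mouse cells, 0.1–1 μM gives exactly this rise at 3 h and fall by 6 h, even with a second wash. Retained drug is a plausible explanation, though unproven. So no, that result would not establish a shutdown.

To make the question answerable, I need to lower the dose. At 10 nM, wild-type cereblon clears the reporter nearly as fast, and the signal returns to about 70% within 3 h and is still near that at 24 h. I will treat with 10 nM for 6 h, then rinse into either full or low serum, each with its own washed vehicle wells, and sample at 0, 3, 6 and 24 h. I will interpret a low-serum decline only if the full-serum signal holds. If that one sags too, I will repeat at 3 and 1 nM.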